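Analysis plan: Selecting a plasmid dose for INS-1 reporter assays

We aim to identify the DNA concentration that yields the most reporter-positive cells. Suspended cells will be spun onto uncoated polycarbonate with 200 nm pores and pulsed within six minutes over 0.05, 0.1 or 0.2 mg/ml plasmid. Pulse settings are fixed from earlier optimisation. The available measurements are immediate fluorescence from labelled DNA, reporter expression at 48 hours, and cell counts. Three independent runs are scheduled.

We will first add membranes coated with about 12 nm of alumina, by atomic layer deposition at 90 °C, and settle the surface before analysing dose. Uncoated polycarbonate is expected to deliver almost nothing this soon after centrifugation, probably because cells have not adhered and sealed. A dose curve on it could be flat and uninformative. Neither PVP nor fibronectin is a dependable alternative at this interval.

The primary comparison will be the immediately labelled fraction on alumina versus uncoated membranes, at 0.2 mg/ml with matched pulses and delay. Untreated cells will define the gate, and each independent run will count as one replicate. Poor uptake will prompt inspection for clumping before any voltage change.

If alumina's advantage is confirmed, doses will be ranked on it alone. Yield will equal the expressing fraction multiplied by the absolute 48-hour count, divided by the number reseeded. Cells pulsed without DNA will show losses due to pulsing. Evidence linking plasmid dose to toxicity is only correlational, so we will report counts at every concentration.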